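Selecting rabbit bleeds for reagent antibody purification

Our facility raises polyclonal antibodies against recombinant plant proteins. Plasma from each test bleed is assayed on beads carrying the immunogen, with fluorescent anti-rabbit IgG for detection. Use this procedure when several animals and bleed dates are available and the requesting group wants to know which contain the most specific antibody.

1. Prepare eight fourfold dilutions from 1/25, including bare beads throughout, because background varies between bleeds. Titrate a positive pool on each plate to expose drift.
2. Graph all bleeds in raw fluorescence units. This matters most, because plateaus can lie orders of magnitude apart and normalizing conceals it.
3. Rank by EC50 only if the plateaus match. Otherwise a faint bleed can reach half of its own small maximum at the same dilution as an excellent one.
4. For unequal plateaus, subtract bare-bead signal and rank by area under the curve over one fixed log-dilution window, since area credits height.
5. Record log(immunogen-bead signal / bare-bead signal) at 1/100 as a possible shortcut. A bleed that has levelled off can still be ranked by where it levelled off. Dilute further if several hit the same assay ceiling.
6. Check both rankings against an independent quantitative assay, because the limited evidence for them may not extend to rabbits. Adopt the shortcut if it agrees as well as area does. Treat neither score as a concentration.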